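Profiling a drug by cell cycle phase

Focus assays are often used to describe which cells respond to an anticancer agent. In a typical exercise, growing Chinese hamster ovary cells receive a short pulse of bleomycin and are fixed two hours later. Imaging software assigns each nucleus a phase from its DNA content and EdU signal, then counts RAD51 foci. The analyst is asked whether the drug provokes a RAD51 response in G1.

Include cultures in which nocodazole prevents division from one hour before the pulse until fixation, and put it in every wash and in the recovery medium. Otherwise, a cell damaged in G2 or mitosis may yield two daughters bearing its lesions. These are 2N and EdU-negative, so even flawless software will pool them with cells damaged in G1.

Use the lowest nocodazole concentration at which undamaged cultures accumulate mitoses but show no anaphases or telophases. Run bleomycin and mock treatments, each with nocodazole or vehicle, keeping EdU present throughout. Discard labeled, mitotic and 4N cells, and measure roughly 200 G1 nuclei per condition in three independent runs. Subtract the corresponding mock value from each bleomycin value.

Signal retained under the block supports recruitment in G1. Signal lost probably arrived through division, provided that damaged S/G2 cells still form foci in nocodazole.

This control rests on limited evidence from irradiated human fibroblasts, so the size of the effect with bleomycin must be found from the comparison itself. For long recoveries, follow living cells instead, as extended arrest causes damage of its own.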